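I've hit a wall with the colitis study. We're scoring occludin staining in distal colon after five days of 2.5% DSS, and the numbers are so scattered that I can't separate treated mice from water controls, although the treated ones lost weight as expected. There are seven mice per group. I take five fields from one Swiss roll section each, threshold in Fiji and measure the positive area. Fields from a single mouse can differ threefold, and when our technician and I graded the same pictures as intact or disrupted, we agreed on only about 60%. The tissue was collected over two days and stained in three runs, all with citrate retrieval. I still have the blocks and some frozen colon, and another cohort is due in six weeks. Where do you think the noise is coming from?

My best bet is patchy DSS injury combined with your area measurement. Five fields can land on ulcers or nearly normal crypts, so positive area largely reflects how much epithelium remains. Staining runs probably add noise, and 60% agreement is near chance for two categories, so I'd drop that grading.

First, plot your existing values by staining run and collection day. Shifts among controls suggest a batch effect, although that wouldn't explain threefold differences within a section. Then check whether the low fields simply lack epithelium.

Recut the blocks at three levels and stain everything in one run, adding pan-cytokeratin to outline epithelium. If occludin is weak, first compare citrate with Tris-EDTA at pH 9 on spare sections. Scan whole rolls, report ulcerated length separately, and sample 15 to 20 evenly spaced distal fields. Blinded, measure apical junctional relative to cytoplasmic occludin intensity in surviving, well-oriented epithelium, and analyze one mean per mouse.

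If that remains noisy, blot the frozen colon for occludin, normalized to cytokeratin 8. For qPCR, clean the RNA with lithium chloride because DSS inhibits the enzymes.

For the next cohort, balance groups across collection days, standardize fixation at 24 hours, and add a FITC-dextran gavage as a functional readout.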